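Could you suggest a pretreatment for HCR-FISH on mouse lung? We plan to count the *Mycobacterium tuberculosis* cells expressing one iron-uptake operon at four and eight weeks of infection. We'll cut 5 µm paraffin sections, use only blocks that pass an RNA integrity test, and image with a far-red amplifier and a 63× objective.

Most people would worry about degraded RNA in paraffin, but your block selection covers that. I'd look at what lies between probe and transcript, since anything that stops a molecule in transit can pass for a biological negative. Lipid transfer between cells can go unseen across a fine-pored culture insert, for instance, possibly because large carriers cannot cross.

Your sieve is the capsule and mycolic acid layer. Standard protease, lysozyme and heat largely spare both, so you would probably see abundant rRNA yet miss much of your mRNA, and undercount expressing cells at both times.

An insert can be left out, but an envelope has to be taken apart. Work inward, with RNase inhibitor present: amylase and pullulanase for an hour, 1% SDS, proteinase K, achromopeptidase, then 0.2 M HCl for 2.5 minutes. Allow two hours with the recombinant mycolate esterases TDM hydrolase (1 mg/mL) and lysin B (1.5 mg/mL), then one with lysozyme. Save the 95°C retrieval for last. Not every lab finds the same benefit, so try it first on an mRNA you know is expressed.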